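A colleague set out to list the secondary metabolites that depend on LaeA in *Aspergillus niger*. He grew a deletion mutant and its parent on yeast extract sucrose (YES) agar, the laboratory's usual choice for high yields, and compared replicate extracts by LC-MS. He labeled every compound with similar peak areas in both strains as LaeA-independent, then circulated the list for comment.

Those labels go beyond the data, which show only that LaeA is unnecessary on YES. That agar sustains asperrubrol, atromentin and JBIR86 production in the mutant, although all three need LaeA on Czapek yeast autolysate (CYA) agar. Choosing for yield can thus erase the very difference he wants to measure. He should grow both strains on CYA for seven days at 25 °C in darkness, extract as before, and state dependence for each medium separately. If future runs allow just one agar, it should be CYA, which gives nearly as many compounds.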